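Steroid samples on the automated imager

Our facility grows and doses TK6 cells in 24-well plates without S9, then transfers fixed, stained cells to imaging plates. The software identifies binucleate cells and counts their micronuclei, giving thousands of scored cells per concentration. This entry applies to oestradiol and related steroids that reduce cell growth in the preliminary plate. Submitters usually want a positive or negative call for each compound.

1. Book three plates, for exposures of 4, 23 and 48 hours. The last matters most, because oestradiol can read negative after one day despite toxicity and recovery. Slowed cells possibly need to divide before the steroid is removed, and imaging more cells cannot reveal micronuclei that never formed. The first plate covers compounds that favour short, strong exposure.

2. Plate 100,000 cells/mL on the day before dosing, with controls on every plate, so that comparisons involve cultures of equal age.

3. When each exposure ends, spin, wash and resuspend in 4.5 µg/mL cytochalasin B for 23 hours. Fixation thus falls at 27, 46 and 71 hours. Never count this interval as exposure, since the steroid is absent.

4. Hold wells under one million cells/mL and enter all dilutions on the plate sheet. Untreated wells on the last plate can otherwise become overcrowded.

5. Reserve counting wells without cytochalasin B, because blocked cells cannot increase in number. Calculate doublings as log2(final/initial count), allowing for dilutions. Relative population doubling is treated doublings as a percentage of control doublings.

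6. End each plate's series near 50% on that measure. Begin oestradiol with small steps up to about 75 µM on both later plates. Range-find other steroids for each duration, as tolerated concentrations can fall over tenfold.

7. Flag significant, concentration-dependent increases above the imager's historical control limits at acceptable toxicity, ideally from three separate runs. Any plate can establish a positive, so quote its exposure time. Issue "negative without S9" only when all three are valid and negative.

8. Back up negatives with a DNA-content profile or p21 measurement taken at washout. Heavy arrest suggests the timing may still be inadequate, but is not a positive finding.

9. Omit the 48-hour plate if a shorter exposure is already clearly positive. Otherwise justify it in regulatory reports, because it exceeds 1.5–2 cell cycles. Its basis is sparse and specific to oestradiol, so compare plates for each new steroid.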